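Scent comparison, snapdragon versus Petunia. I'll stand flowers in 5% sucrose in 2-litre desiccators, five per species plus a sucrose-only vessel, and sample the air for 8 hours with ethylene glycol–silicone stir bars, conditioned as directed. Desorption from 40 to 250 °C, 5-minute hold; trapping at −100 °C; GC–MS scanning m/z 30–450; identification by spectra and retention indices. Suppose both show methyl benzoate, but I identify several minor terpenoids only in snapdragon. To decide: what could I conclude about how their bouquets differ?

Finding a compound in only one species is informative if it would have been equally detectable in the other. The difficulty here is the coating. Ethylene glycol–silicone bars are rated to about 220 °C, unlike plain PDMS bars, which tolerate considerably more. Holding them at 250 °C will degrade the polar phase and send glycol and siloxane fragments into the cold trap along with the scent. Prior conditioning cannot prevent this, because each overheating produces fresh breakdown products.

Identical treatment might seem to cancel the error, but bleed and loss of capacity can vary with each bar and its history. The sucrose blank identifies background peaks without recovering spectra buried beneath them. Abundant methyl benzoate should remain recognisable, whereas minor terpenoids may be comparable to or smaller than the background. A modest difference in abundance could therefore become an apparent presence or absence. The breakdown products are unlikely to match both the spectra and retention indices of terpenoids, so the positive identifications are much safer than the negatives.

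Sampling time also affects the species unequally. Snapdragon emits mainly by day, while many scented petunias emit mainly at night. A shared daytime window could lower Petunia's output severalfold, enough to lose trace components while retaining methyl benzoate.

The supportable conclusion is that both species emit methyl benzoate and that snapdragon emits the identified terpenoids. A more terpenoid-rich snapdragon bouquet is plausible, but these runs would not establish that Petunia lacks those compounds, and minor components of either bouquet may be hidden by bleed. The comparison should use fresh bars desorbed at no more than 220 °C, or PDMS bars at 250 °C, with both day and night collections. Searching the Petunia traces for diagnostic ions such as m/z 93, and recovering small terpenoid spikes from Petunia vessels, would then put meaningful limits on any absence.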